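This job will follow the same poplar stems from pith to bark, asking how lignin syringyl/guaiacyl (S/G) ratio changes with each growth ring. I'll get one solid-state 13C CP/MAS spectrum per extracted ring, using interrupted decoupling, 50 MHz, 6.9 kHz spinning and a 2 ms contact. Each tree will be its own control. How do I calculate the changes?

I should fit every ring with one locked set of peaks, freeing only amplitudes, and divide the S area at 153 ppm by the G areas at 148.5 and 146.5 ppm combined. Pine-template subtraction gives about half the HSQC ratio and shrinks differences, which comparing within a tree won't undo. Because outcomes vary by lab, I'll try both on several rings spanning the range. If they match, either works. If not, I'll get HSQC on those rings and take the closer method, settling for method-specific trends if both miss.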